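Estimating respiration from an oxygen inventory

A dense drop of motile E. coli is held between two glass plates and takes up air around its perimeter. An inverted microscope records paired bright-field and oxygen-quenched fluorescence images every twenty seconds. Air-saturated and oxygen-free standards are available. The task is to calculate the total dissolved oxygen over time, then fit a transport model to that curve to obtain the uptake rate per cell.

The fitted rate depends on which pixels enter the total. Once central oxygen is exhausted, bacteria there stop swimming and form a scattering deposit on the lower plate. The resulting darkness converts to oxygen that does not exist, inflating the inventory and distorting the fit. Well-mixed density standards lack this deposit, and transmitted light averages over depth, so neither offers a dependable correction.

Build the inventory as follows.

1. Trace the dense core in each bright-field frame, and verify under high magnification that its cells are immotile. A fixed outline will miss its growth or retreat.
2. Assign that region zero oxygen, stating that this is an inference.
3. Divide the motile shell into rings and calculate F = I/I_air after background subtraction. Flag the dense outer band, which may also scatter.
4. If quenching is linear, use c = c_sat(F₀/F − 1)/(F₀ − 1), with F₀ the oxygen-free standard's value of F.
5. Sum c·2πr·h·Δr over the shell alone, for ring radius r, width Δr and plate gap h.

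Before fitting, check that concentration falls to about zero at the core boundary.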